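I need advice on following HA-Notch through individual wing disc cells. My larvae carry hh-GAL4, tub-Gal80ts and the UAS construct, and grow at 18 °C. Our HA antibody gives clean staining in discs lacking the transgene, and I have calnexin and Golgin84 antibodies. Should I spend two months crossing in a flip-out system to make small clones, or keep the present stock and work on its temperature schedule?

Most people would worry about telling a lone faint cell from antibody specks, but your clean controls largely answer that.

Your choice rests on whether a driver that covers a whole territory must label all of it at once. The final pattern need not resemble the onset. Cells probably slip free of a repressor at different times, though that explanation has not been tested, and an early sample can then be a mosaic without any recombination.

Here the territory is the posterior compartment. If you assume that it goes from blank to evenly faint to bright, you will spend two months making clones you do not need.

Keep your stock. Two hours at 29 °C is enough to show HA-Notch in single posterior cells with unlabelled neighbours. It is then still in endoplasmic reticulum puncta around the nucleus, so you have the start of a pulse-chase as well as isolated cells.

Fix one batch at the end of those two hours and return the rest to 18 °C. Look for Golgi signal an hour later and apical membrane signal at two hours, confirming the early locations with your two markers. Use high magnification, image the cells from top to bottom, and trim the pulse if labelled cells run together.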